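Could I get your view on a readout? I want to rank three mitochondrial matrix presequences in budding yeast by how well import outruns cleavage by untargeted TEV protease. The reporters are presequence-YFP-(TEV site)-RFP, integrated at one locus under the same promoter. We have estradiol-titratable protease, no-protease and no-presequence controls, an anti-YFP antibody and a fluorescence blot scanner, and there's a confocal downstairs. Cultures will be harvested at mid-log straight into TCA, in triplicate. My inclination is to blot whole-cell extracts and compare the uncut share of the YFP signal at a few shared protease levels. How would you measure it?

The uncut share is useful only if it records what happened in living cells. Lysis would ordinarily let TEV reach reporter that had been sheltered in the matrix, but harvesting straight into TCA denatures the protease before the compartments mix. Estradiol induction could burden the cells, though shared doses impose much the same burden on all three strains. The common locus and promoter limit expression differences, and a ratio within one lane cancels loading and overall recovery.

The presequences do more than direct import, since their removal also changes band sizes. Cut and uncut reporter may each appear as precursor and mature forms, but those shifts are small beside the loss of roughly 27 kDa of RFP. The cut YFP fragment keeps its presequence and can still enter mitochondria, which does no harm because its size preserves the record of cleavage. Folded fluorescent proteins may slow import, but every presequence carries the same cargo. Uncut reporter could also simply be cytosolic material that TEV has missed, and your no-presequence control shows the doses at which that becomes negligible.

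Acid and heat have a side effect on RFP. In DsRed-derived proteins, they can break the backbone at the mature chromophore, which here would leave a YFP-containing fragment about 7 kDa larger than the processed TEV product. It could be mistaken for cut precursor. Your no-protease lanes already reveal its position and abundance, however, and with identical RFP and handling, it should remove a similar fraction of each full-length band. It is therefore unlikely to reorder the presequences. The confocal would introduce harder problems, including fluorophore maturation and measuring diffuse cytosolic signal beside bright mitochondria.

I would use the blot as you propose. Divide full-length signal by full-length plus TEV-cut signal, summing precursor and mature forms and using the no-protease lanes to assign the bands. Rank the presequences across the shared doses at which the no-presequence reporter is almost completely cut, treating differences within the triplicate scatter as ties.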